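Dear colleague,

A modeller would assume that a real drug pocket attracts enough simulated probe clusters to pass FTMap's usual cutoff. Many regulatory pockets in receptors don't, probably because their share is split or drawn elsewhere.

An electrophysiologist likewise expects proton currents to reverse near a predicted voltage. In tiny tumour-derived cells, leak drags that voltage toward zero, so the requirement would probably exclude many valid recordings. Each standard fits the best examples and penalises others.

That brings me to your schedule.

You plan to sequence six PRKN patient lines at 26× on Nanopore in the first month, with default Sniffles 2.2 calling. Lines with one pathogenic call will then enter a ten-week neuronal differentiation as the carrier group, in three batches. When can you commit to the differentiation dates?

Sniffles has its own standard: deletions over 50 kb need central depth below about 0.66 of flanking depth. A heterozygote's 0.5 leaves little room, and uneven coverage distorts it much as leak distorts voltage. You could spend ten weeks growing "carrier" neurons with no intact PRKN.

Commit after a depth review. Defaults can find one deletion and lose a larger one on the other allele, so single-call lines are undetermined. Reserve time to plot depth over PRKN and a few surrounding megabases, rerun with `--long-del-coverage 1.5`, and verify additions by depth and junction reads. Large gains can resist tuning and realignment, so judge them from the plots. Book only lines with normal dosage in the remaining exons and no credible second variant.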